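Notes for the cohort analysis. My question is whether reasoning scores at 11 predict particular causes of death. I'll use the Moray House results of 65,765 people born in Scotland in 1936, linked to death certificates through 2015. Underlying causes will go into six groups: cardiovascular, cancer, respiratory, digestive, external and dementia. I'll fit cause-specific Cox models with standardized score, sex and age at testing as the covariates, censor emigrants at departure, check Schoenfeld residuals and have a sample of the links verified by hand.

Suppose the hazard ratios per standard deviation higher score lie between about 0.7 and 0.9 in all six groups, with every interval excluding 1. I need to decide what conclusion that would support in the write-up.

The result would support concluding that higher reasoning scores at 11 predict lower mortality from all six groups of causes up to about age 79. Each standard deviation corresponds to a roughly 10% to 30% lower cause-specific hazard, adjusted for sex and age at testing. The association is broad and is not confined to one kind of death.

The scores were recorded decades before nearly all the deaths, the cohort is large, and every interval excludes 1. Six estimates in the same direction are not plausibly a product of multiple testing. The residual checks and verified links will cover the main modelling and matching concerns.

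Does leaving out childhood socioeconomic status undermine this? Deprivation could lower scores and shorten life, so it may well account for part of the association. That would matter if I were claiming that intelligence itself protects people, or that it predicts death independently of background. My question is whether the score predicts, and a score that partly reflects childhood circumstances still does. The omission therefore leaves the answer unchanged, and I'll use the words "predicts" and "is associated with".

I'll present each hazard ratio with its interval and number of deaths, and state that lower childhood scores mark a higher rate of cardiovascular, cancer, respiratory, digestive, external and dementia deaths in this cohort.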